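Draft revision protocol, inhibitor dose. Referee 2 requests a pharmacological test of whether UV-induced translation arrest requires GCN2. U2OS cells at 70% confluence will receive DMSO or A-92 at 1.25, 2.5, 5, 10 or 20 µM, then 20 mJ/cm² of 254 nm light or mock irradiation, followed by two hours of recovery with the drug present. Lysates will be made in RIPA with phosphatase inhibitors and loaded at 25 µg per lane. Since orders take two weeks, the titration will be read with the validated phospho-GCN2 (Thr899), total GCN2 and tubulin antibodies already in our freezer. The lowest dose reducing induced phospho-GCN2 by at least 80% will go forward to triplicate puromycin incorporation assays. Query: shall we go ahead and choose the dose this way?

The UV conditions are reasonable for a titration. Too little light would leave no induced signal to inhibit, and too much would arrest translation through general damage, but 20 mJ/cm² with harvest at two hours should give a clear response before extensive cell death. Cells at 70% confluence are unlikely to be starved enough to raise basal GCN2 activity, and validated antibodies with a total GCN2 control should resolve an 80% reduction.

The referee, though, will want an interpretable result even if translation still arrests with the drug present. That requires evidence that the route from GCN2 to translation was closed and that the drug had not imposed a block of its own. Phosphorylation of eIF2α at Ser51 bears on both points, because it is the output of GCN2 and of several other stress kinases. Thr899 reports an earlier step and establishes neither.

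It might still have been a serviceable proxy, and only experimental data, so far limited, suggest otherwise. A-92 can shut off substrate phosphorylation at doses that largely spare autophosphorylation, and near the top of this range it can itself increase phospho-eIF2α. The cause is unsettled and not every laboratory finds the same pattern, so the two phosphorylation sites should be compared locally on the same lysates.

The selection rule should change, despite the two-week wait. Obtain phospho-Ser51 and total eIF2α antibodies and keep the series from 1.25 to 20 µM, with and without UV. Choose the lowest concentration that holds their ratio in irradiated cells near the untreated baseline and does not increase it on its own. Take that dose into the triplicate puromycin assays whether or not Thr899 has fallen by 80%.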